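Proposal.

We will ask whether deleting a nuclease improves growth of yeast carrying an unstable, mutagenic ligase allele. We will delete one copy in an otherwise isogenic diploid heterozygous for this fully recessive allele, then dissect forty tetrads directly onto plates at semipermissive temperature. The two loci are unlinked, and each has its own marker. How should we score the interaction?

Review. Background differences are the customary objection, but these spores are isogenic siblings. The design also recalls experiments in which a sick population is assessed after its fitter members have taken over. Edited cells, for instance, dwindle after harsh transfection, probably outgrown by lightly dosed neighbours. In serially grown ligase mutants, even two independent isolates can regain the protein, possibly through suppressors, and mimic rescue.

That takeover needs generations of burdened growth before the test. Here the diploid's normal allele covers the defect, and each spore first meets the shortage on the scoring plate. A rare new mutation cannot produce a consistent advantage across dozens of fresh spores.

Score in the ordinary way. Photograph the plates on one day, measure colony areas, and replica-plate to assign genotypes. Compare double mutants with their ligase-only siblings, allowing for the deletion's own effect, and report a consistent increase as a positive genetic interaction.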